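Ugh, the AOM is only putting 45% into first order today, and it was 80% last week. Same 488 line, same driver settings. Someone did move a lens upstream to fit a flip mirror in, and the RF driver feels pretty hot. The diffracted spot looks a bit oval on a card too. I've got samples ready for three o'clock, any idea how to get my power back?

The moved lens is the likeliest culprit. If it's off centre, it has steered the beam away from the Bragg angle or onto the aperture edge. If it moved along the beam, the light may now converge too steeply to diffract efficiently. Clipping or excess convergence would both explain the oval spot.

First check that the flip mirror isn't clipping, centre the beam in the AOM aperture, and slowly rock the AOM while watching first order on a power meter. Tweak its height too. That takes ten minutes and may be all you need.

If it peaks well below 80%, look at the zero order on a card. A dark stripe through it means only some of the beam's angles are being diffracted. Put the lens back, removing the flip mirror for today if necessary, then peak the angle again. If the old position is unknown, slide the lens to restore collimation or a gentle waist in the crystal.

RF drivers normally run hot, so suspect yours only if alignment fails or efficiency sags as it warms. Switch it off, reseat the cables, and give it ten minutes with a fan, or borrow a matching spare. Never run it with the AOM disconnected.

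If you're still short at half past two, turn up the laser to match last week's power at the sample, and check the focus on a reference before starting.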